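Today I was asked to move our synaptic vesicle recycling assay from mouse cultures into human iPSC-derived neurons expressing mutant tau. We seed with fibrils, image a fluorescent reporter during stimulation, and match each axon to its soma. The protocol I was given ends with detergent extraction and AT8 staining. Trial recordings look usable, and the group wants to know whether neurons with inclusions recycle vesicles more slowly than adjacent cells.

What worries me is whether the adjacent cells are healthy. Extraction can erase extensive seed-induced AT8 staining in P301S transgenic neurons. If that happens here, and a fraction f of my controls is just as impaired, my difference gets multiplied by (1 − f). The evidence is sparse and other labs' findings are mixed, so I have to check our human cells directly.

I will start with seeded and unseeded mutant-tau coverslips, using 4% paraformaldehyde with no detergent, followed by permeabilisation, AT8 and a neuronal marker. I will also count negative cells. Too few would mean less seed or a shorter incubation, or else an unseeded reference that leaves cell autonomy unresolved.

Next I will measure recycling in four groups, crossing mutant or wild-type neurons with seeds or none. For the stains, I need fixed imaging settings that capture faint somatic and neuritic signal, plus a shorter exposure for inclusions.

Suppose AT8 distinguishes the pilot cultures. Then recorded coverslips stay unextracted, and only sisters get extracted to verify insoluble aggregates. I will take the 95th to 99th percentiles of matched, identically stained unseeded mutant cells as unvalidated starting cutoffs for somatic intensity, neuritic intensity and puncta density. With the recordings hidden, I will sort cells into those with dense somatic inclusions, those with only early diffuse or punctate pathology, and those apparently unaffected. The last group must be at baseline in the soma and every traceable process, especially the recorded axon. I will also plot recycling against continuous AT8 burden.

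Suppose instead that AT8 is high even without seeds. Then I drop those cutoffs and the early class, and call inclusions blind by MC1, pFTAA or extraction.

Both routes end with within-coverslip comparisons, repeated at different thresholds. Above all, I must see whether negative neighbours recycle like unseeded mutant neurons. A shortfall could come from pathology I missed or from the network.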